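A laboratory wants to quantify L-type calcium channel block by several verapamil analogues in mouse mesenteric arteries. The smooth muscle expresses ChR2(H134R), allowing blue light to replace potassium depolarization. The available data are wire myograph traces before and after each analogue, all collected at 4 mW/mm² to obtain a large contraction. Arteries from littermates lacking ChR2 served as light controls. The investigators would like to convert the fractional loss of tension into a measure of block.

The telling detail is the irradiance of 4 mW/mm², chosen for force alone. Tension reports L-type block only if the calcium producing it must pass through L-type channels.

Dim light opens enough ChR2 to depolarize the muscle and recruit those channels. Brighter light apparently supplies sufficient calcium through ChR2 itself, although this route is inferred from pharmacology. Full L-type block therefore moves the light-response curve to the right while leaving its maximum nearly intact. Littermates without ChR2 cannot expose this.

Describe tension at intensity I by T = Tmax/[1 + (EL50/I)^s], with maximum Tmax, half-maximal intensity EL50, and slope s. The most that a pure L-type blocker can remove is

B(I) = 1 − T(blocked)/T(control).

For illustration, give both curves the same maximum and slope, with half-maximal intensities a for control and b for blocked tissue. Then

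B(I) = (b^s − a^s)/(I^s + b^s).

In dim light, B approaches 1 − (a/b)^s, which is near one when the curves are well separated. In bright light, it approaches zero. Weak inhibition in the existing traces is thus compatible with complete channel block.

The remedy is to measure B. Calibrate 470 nm light at the vessel, ensuring stable output at the lowest settings. Collect seven-minute plateaus between 0.01 and 7 mW/mm², closely spaced below 0.2. Repeat under 1 µM nifedipine, which should virtually eliminate KCl contraction. Fit the curves separately, locate the highest intensity with B of at least 0.95, and stay below it. Do this in mesenteric arteries on this rig, since aortic thresholds may not transfer. Above 0.1 mW/mm², also verify steady intracellular pH, because proton flow through ChR2 can cause alkalinization.

Retest the analogues on fresh segments, dimming further if a nifedipine control leaves substantial tension. Check their photostability and confirm hits by measuring calcium currents.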